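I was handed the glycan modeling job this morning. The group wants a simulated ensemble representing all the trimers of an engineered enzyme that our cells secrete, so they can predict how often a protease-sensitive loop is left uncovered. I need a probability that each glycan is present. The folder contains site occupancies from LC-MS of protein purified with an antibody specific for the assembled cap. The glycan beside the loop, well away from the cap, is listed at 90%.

Most people would paste in that table and leave the loop bare on one chain in ten. But I would then be modeling only the trimers that this antibody accepts. Conformational capture can overstate occupancy by some 20 points or more, and being far from the cap is no guarantee. Bare loops could be three times as common as I predicted.

So I need different inputs. I'll request two independent productions of tagged enzyme, each split between the antibody and tag capture. The tag arm needs size exclusion to keep only trimers, followed by a native gel, although that won't prove they are folded. After identical LC-MS, I'll calculate glycosylated over total peptide signal for every site. The tag arm supplies my probabilities.

I'm tempted just to enter 70%, but the evidence behind that shift is slim, and this site may not move at all. I'll see whether the arms differ there by more than the productions do. Meanwhile, any simulation I circulate gets labeled as antibody-captured trimer, with a warning that exposure may be underestimated.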